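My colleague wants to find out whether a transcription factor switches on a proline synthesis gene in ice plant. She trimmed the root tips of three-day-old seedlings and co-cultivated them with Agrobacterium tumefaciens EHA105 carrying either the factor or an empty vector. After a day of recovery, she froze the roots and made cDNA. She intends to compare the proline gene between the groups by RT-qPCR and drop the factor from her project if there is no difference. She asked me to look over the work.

Her comparison can test regulation only in tissue that expresses the factor, and these roots probably express little or none. EHA105 delivers transient expression mainly to the cotyledons of young ice plant seedlings, while roots stay negative by GUS staining. Trimming improves the transformation rate without making the wound the place to sample. An unchanged target in roots would therefore be no reason to drop the factor.

I recommend repeating the infection, still with trimming, and collecting only cotyledons from both groups after one day of recovery. She should blot and freeze them at once, pooling a number of seedlings equal to the target mass divided by the mass of one cotyledon pair. Before comparing the proline gene, she should confirm the factor's transgene transcript, using a plant reference and no-RT and plasmid controls. Even then, untransformed cells could mask a modest response.

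The organ pattern rests on limited staining evidence, and sensitive PCR might find some transcript in roots. Staining whole seedlings given intron-containing GUS in parallel will show where her own infection works.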